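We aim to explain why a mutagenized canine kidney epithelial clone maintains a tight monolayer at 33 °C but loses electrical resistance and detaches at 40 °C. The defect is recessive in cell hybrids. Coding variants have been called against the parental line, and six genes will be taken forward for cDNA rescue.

Selection will follow the cellular defect, defined by staining junctions, cytoskeleton and DNA at both temperatures. Homozygous or hemizygous variants, including all truncations, will be ranked by relevance to the structure that fails first. Dispensability at 37 °C will carry no penalty, since an absent protein may be missed only at 40 °C. Restricting candidates to essential genes with missense changes would exclude that possibility, so the panel will cover both explanations. Mammalian precedent is limited, and we will test any rescuing gene by parental knockout at 33 °C, warming and re-expression.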